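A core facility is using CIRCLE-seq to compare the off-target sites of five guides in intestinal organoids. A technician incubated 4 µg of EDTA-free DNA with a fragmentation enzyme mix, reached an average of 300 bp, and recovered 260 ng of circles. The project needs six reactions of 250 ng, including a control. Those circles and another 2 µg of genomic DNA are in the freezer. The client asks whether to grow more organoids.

1. The DNA was cut with an enzyme mix. Why does that detail matter?

When sonicated DNA gives too few circles, the shearing step is worth suspecting, possibly because it leaves ends that accept adapters badly. Changing to enzymes can then make a small sample sufficient. This sample never went through a sonicator, so that source of loss is absent and the saving has already been made.

2. Does the yield suggest that the preparation went wrong?

It does not. Recovery is the mass of circles over the starting mass, here 260 ng over 4,000 ng, or 6.5%. The standard sonication protocol budgets for only about 1%. The facility simply has too little DNA for six reactions.

3. What should the client be told?

The client should grow more organoids. Six reactions consume 1,500 ng of circles, and 260 ng is already available. The other 1,240 ng, divided by 0.065, calls for about 19 µg of input. With 2 µg stored, the facility should extract at least 17 µg more, allow a margin, and repeat the same preparation.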